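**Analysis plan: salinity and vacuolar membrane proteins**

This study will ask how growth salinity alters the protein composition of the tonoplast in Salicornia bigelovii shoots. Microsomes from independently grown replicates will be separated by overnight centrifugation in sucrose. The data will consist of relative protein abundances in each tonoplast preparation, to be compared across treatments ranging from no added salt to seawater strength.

Tonoplast samples will be defined by the position of their marker, V-ATPase. In all treatments, we expect the membrane at approximately 1.12 g/mL, or 26–31% sucrose, which is where it bands overnight in this tissue. The customary collection above 22% sucrose could therefore exclude much of it, although the size of that loss has not been established.

Shoots will be homogenized in buffer adjusted with sucrose to their sap osmolality. Microsomes pelleted at 100,000 × g will be resolved on continuous 20–45% sucrose gradients for 14 hours at 100,000 × g and 4°C. Twelve 2 mL fractions will be read by refractometry and immunoblotted for V-ATPase, plasma membrane H⁺-ATPase and thylakoid PsbA.

Since equal-protein lanes indicate only enrichment, we will also calculate recovery. Each V-ATPase signal will be divided by the proportion of its fraction loaded, then expressed as a share of the sum over all fractions. For every replicate, the fractions spanning the V-ATPase peak will be pooled and entered into the salinity comparison as tonoplast-enriched membrane.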